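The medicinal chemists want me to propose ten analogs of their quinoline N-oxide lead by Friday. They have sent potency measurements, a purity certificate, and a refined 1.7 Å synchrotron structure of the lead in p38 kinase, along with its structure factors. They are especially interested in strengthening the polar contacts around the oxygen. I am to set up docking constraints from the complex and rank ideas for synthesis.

A ranking made straight from these coordinates might optimize contacts the lead never makes. However pure the sample, its oxygen may have moved to carbon in the crystal, apparently through irradiation. The likely 2-quinolone puts oxygen about 2.6 Å away and makes nitrogen a donor, which would change my constraints. Precedent is scant, so I must check this dataset.

Before docking, I will strip out the ligand and nearby waters, run a simulated-annealing omit calculation, settle the ring's orientation, and find the oxygen. After N-oxide refinement, negative density there plus positive density 1.2–1.4 Å from a neighboring carbon would suggest transfer. The negative feature alone would suggest loss. Plausible isomers get separate restraints and identical refinement, judged on local peaks, oxygen B-factors and bonding partners.

If oxygen is on nitrogen, I can proceed. If it has moved, I will have the model corrected for deposition, report both identities, and exclude that oxygen's contacts from my explanation of potency. If the map is equivocal, the N-oxide stays, and designs relying on its oxygen are marked provisional.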